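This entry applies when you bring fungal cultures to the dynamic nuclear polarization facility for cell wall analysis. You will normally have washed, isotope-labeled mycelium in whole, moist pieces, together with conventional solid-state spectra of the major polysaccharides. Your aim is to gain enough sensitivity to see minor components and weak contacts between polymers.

The hyphae are still intact, so even prolonged mixing with radical may give no enhancement.

1. Cover 5 mg with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) to supply the polarization source.
2. Grind them together for 10–15 minutes, because the radical apparently needs mechanical help to enter the wall. This outranks gentle handling.
3. Check the microwave on/off ratio at 99–105 ppm near 100 K, because those peaks report on the wall. Aim for roughly 30, a provisional target for untested species, and regrind if only the solvent gains.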